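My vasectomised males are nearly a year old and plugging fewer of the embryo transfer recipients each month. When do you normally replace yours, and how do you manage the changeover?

I'd start replacing them now. Vasectomised males are commonly retired at about a year, and a steady decline at that age is typical. Allow about six weeks for the changeover.

- Vasectomise replacements at six to eight weeks old, or buy them ready done. CD-1 and B6D2F1 males are both reliable, and 10 to 20% extra covers poor performers.
- House them singly and allow at least two weeks for healing and clearance of stored sperm.
- Test each with one or two fertile females, confirming a plug and no pregnancy two weeks later.
- Run both groups together for two or three weeks, retiring the worst old males first. Never put a new male into an old male's cage with him, as they will fight.

Meanwhile, set up extra pairs, choose females in proestrus or oestrus, and give males two or three nights' rest after a plug. Check early in the morning before plugs fall out, and avoid changing cages just before pairing.

If the young males also plug poorly, look at the females' age and weight, then the light cycle and room disturbance.

From here on, record pairings and plugs on each cage card, and retire any male that misses four or five receptive females running. Replacing half the group every four to six months stops them all ageing out together.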